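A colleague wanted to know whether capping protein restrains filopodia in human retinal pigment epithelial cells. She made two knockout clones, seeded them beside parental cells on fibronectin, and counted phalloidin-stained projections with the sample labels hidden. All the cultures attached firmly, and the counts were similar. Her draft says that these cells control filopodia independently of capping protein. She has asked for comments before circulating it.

That sentence could credit the cell type with an effect of the coating. Strong adhesion can conceal the filopodia caused by capping protein loss. In fibroblasts, fibronectin favors extra stress fibers and focal adhesions, while weakly adhesive surfaces let the filopodia appear. Masking is not universal, and it is unproven in these epithelial cells, so she needs to test it directly.

I recommend repeating the experiment with uncoated and poly-L-lysine coverslips alongside fibronectin. Each surface needs both clones and its own parental control, because normal cells respond to the substrate too. She should keep the cultures sparse, match the serum, and fix carefully to retain poorly attached cells. The quantity to compare across coatings is each clone's mean filopodia count minus the matching parental mean.

Enlarged vinculin-positive adhesions and dense stress fibers on fibronectin would strengthen the suspicion of masking. Any new projections on the other surfaces need time-lapse confirmation, since a retreating edge leaves similar fibers behind. For now, the draft can say only that no increase was detected on fibronectin.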